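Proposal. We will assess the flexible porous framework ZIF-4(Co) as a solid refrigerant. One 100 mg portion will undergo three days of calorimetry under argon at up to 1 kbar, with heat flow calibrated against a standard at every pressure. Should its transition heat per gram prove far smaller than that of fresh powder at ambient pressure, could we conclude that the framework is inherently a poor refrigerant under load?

Review. Lost sensitivity in the pressurised cell is the obvious objection, but your calibrations cover that. My concern is that every pressurised measurement uses one concentrated medium, presumed passive. At sufficient excess, even a feeble binder fills the sites open to it. Phosphate buffer does this to the antibiotic-degrading enzyme KPC-2, competing with its substrate so that an efficient catalyst looks mediocre.

Argon could likewise occupy your pores, and you might reject a good framework. In the zinc analogue, nitrogen causes lasting changes within hours, far below published collapse thresholds. The transition rises by tens of kelvin, probably because gas stays inside, and much of the mass stops responding, partly by becoming a dense polymorph.

For cobalt and argon this is only a suspicion, so please test it. Expose fresh portions for increasing times, then rescan each widely at ambient pressure, until the results level off. Treat exposed powder as a separate material, and quantify its phases by diffraction on both sides of the transition before normalising heats or merging data. For claims about the empty framework, use a fluid that cannot enter it.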